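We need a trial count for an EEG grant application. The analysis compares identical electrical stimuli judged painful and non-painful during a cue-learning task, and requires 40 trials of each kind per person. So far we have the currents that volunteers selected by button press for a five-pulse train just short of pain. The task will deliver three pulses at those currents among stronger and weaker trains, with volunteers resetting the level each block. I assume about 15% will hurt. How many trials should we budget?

Thresholds that people set for themselves tend to understate how much the same current will hurt during a task. The shift can exceed your lower target and shorter train combined, so about three quarters of trials might hurt. Non-painful trials would then be the scarce ones, and raising the current would make matters worse. Establish the proportion before budgeting.

1. Collect ratings from −50 for no sensation to +50 for the worst imaginable pain, with threshold at 0.
2. With a neutral cue resembling your task cues, have volunteers set five pulses to −5 or below. Pulses lasting 0.5 ms with 5 ms gaps are suitable.
3. Keep that current, using one pulse for weak trials, seven for strong trials and no more than three for EEG test trials.
4. Above all, pilot with unpredictable computer delivery among the conditioning trials. Find the proportion above zero for each cue, aiming for a mean near one half.
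5. If it runs high, try two pulses or a −10 target. These are untested remedies, so repeat the pilot and add pulses to the strong train if it no longer hurts.
6. Reset between blocks, matching test stimuli across cues, and track current, mean rating and proportion painful. Do not budget on later blocks hurting less. Resetting preserves the bias, and currents and ratings rising together suggest overcorrection.
7. With painful proportion p, budget 40 divided by the smaller of p and 1 − p. That gives 80 usable trials at 0.5 and 200 at 0.8. Add a margin for artefacts, chance and individual differences.

Assess cue learning from within-person differences between cues, since the overall proportion partly reflects calibration. The cause of the shift is uncertain and its size may differ in your laboratory, so put your own pilot estimate in the application.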